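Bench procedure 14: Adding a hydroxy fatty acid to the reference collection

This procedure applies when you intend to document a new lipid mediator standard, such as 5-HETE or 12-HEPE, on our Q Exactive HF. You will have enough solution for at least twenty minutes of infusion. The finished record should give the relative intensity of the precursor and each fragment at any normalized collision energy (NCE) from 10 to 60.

1. Acquire about 16 scans at every whole NCE from 10 to 60. This takes roughly two minutes. Favoring the gentlest settings gains little, since lipid mediator spectra on this instrument often barely change until about 18.
2. Divide each ion's intensity by its scan's total and plot against NCE, so that any flat opening stretch and its edge become visible.
3. Fit the curves, but enter measured values throughout any flat stretch, because a smooth fit can suggest changes that are absent there. Enter predictions only above its edge.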